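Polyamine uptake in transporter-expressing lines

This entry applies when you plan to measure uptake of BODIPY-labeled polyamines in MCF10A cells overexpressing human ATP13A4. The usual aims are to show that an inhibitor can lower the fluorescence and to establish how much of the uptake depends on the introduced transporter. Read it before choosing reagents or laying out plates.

The detail that matters is the pairing of ATP13A4 with an MCF10A host. Uptake rises tenfold or more in these cells, yet benzyl viologen (1 mM, 90 minutes) does not measurably reduce it, although it lowers native uptake in MCF7.

1. Choose methylglyoxal bis(guanylhydrazone), or MGBG, as the blocker. This spermidine analog reduces uptake of labeled putrescine, spermidine and spermine here, whereas benzyl viologen would make the transporter look idle.
2. Plate parental cells, wild-type overexpressers and inactive D486N overexpressers, each for drug and vehicle. The mutant separates transport activity from overexpression itself.
3. Pretreat with 10 µM MGBG for 30 minutes, label with 1 µM probe for 2 hours, and read fluorescence. Keep to these times, because MGBG also inhibits polyamine synthesis.
4. Check viability, because overexpressers are especially sensitive to MGBG over 24 hours.
5. Judge inhibition in the wild-type wells, since neither drug detectably lowers parental uptake.
6. Because MGBG may leave some transport running, report wild type minus mutant as the ATP13A4 contribution.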